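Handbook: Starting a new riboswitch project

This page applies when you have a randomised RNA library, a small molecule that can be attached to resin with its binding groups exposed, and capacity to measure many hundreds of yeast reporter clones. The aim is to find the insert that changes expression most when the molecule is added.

1. Divide the library between Capture-SELEX (about seven rounds) and column SELEX (about ten). Capture enriches switches efficiently but sheds those that bury their docking site, which columns can keep.
2. Screen about 100 clones per pool initially, keeping the arms apart so capture hits cannot swamp the rest.
3. When capture hits repeat, devote the remaining wells to late column pools. An unresponsive median can conceal one outstanding regulator.
4. Test column winners for annealing to the capture oligonucleotide. Support for this strategy is limited, and this shows whether capture could have found them.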